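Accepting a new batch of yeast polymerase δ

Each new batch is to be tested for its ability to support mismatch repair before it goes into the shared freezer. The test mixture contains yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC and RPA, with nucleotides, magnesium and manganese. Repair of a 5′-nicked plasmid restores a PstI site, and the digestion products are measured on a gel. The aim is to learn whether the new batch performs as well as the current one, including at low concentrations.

1. Choose the cytosine-cytosine (CC) substrate. With a single extra thymine (+T), PstI nicks the unrepaired site on the strand without the insertion. Most nicks within five nucleotides on the other strand then allow a break, so even an inactive batch could yield some fragments. Mlh1-Pms1 is the likely source of those second nicks. Nicked CC is cut only weakly.

2. Beside the dilution series for both batches, prepare a tube containing everything except polymerase. This is the most important control, because it measures cutting without synthesis. Blanks lacking Mlh1-Pms1, Msh2-Msh6, PCNA or RFC cannot replace it, since they also switch off nicking.

3. For each batch, include reactions with Msh2-Msh6(F337A) in place of wild type. Polymerase δ can restore the site by displacing the nicked strand without any mispair recognition. F337A is defective in binding mispairs but still restrains displacement. Simply omitting Msh2-Msh6 lifts that restraint and can exaggerate background, so never subtract that reading.

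4. Incubate 100 ng of DNA from each tube for one hour at 37 °C with the linearizing enzyme and 2 units of PstI. Identical digests keep the lanes comparable.

5. Record 100 × fragments / (fragments + full-length linear DNA) for every lane. Enter the raw no-polymerase percentage next to the complete reactions so that later users can judge the weak signals. A clean control needs no correction.

6. When that control contains fragments, rerun it with endonuclease-dead Mlh1-Pms1. Bands that vanish implicate the endonuclease. Bands that remain call for inspection of the substrate, digest and protein purity.

7. Where +T is unavoidable and its background requires Mlh1-Pms1, try subtracting the no-polymerase percentage. Note that this may understate activity, as some of those molecules may be repaired when polymerase is present.

8. Accept the batch when it matches the current stock across the dilutions at which that stock clearly exceeds both the no-polymerase and F337A controls.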